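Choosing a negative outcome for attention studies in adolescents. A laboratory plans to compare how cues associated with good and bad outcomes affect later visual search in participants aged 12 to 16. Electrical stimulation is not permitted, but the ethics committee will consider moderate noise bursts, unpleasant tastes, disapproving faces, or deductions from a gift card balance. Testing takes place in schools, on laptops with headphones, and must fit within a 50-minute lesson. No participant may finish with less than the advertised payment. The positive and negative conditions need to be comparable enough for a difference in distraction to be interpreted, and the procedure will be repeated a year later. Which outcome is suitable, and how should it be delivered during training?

I'd use deductions from a gift card balance. Money is the only option that lets you match good and bad outcomes in kind, size and timing. Tastes are impractical in schools, and responses to faces change with social development.

Guarantee the advertised payment and put only a separate bonus at risk. These would be my starting settings:

- Give a $5 bonus before training, ideally earned during practice so that it feels like their own.
- Use gain, loss and neutral colors, matched in luminance and counterbalanced, with about 80 trials each.
- Have participants search for a shape while one colored distractor signals the outcome. Add or deduct 10 cents on 80% of gain or loss trials, regardless of performance. If correct answers prevent losses, the loss color can come to signal successful avoidance.
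- Balance gains and losses within blocks so that the bonus never runs out, and add a small accuracy bonus per block to sustain effort.
- Show the outcome and running total for about a second, with equivalent neutral feedback.

If you make the colors targets instead, have correct responses to the loss color lose 10 cents 80% of the time and win it otherwise, reversing this for gain. Score all errors and timeouts as zero and drop the accuracy bonus, so that finding the loss color is costly. Equate learning opportunities by always presenting the color with the fewest correct responses. Adults largely keep responding, but check your adolescents for deliberate withholding.

Allow 10 minutes for setup and practice, 15 for training, 15 for the test without outcomes, and 5 for color ratings and a pairing check. Pilot with 12-year-olds, starting with a deadline around 1,500 ms. Equal amounts may not feel equal, so collect intensity ratings for winning and losing too.

Noise is the better choice if your question is really about threat, or if pilots shrug off the losses. Use bursts of about half a second at 80 to 85 dBA through calibrated headphones, subject to ethics approval, and compare them with pleasant sounds matched on rated intensity.

Learned color biases can last for months, so reserve three new colors for the second year, counterbalance the order of the sets, and keep the amounts the same.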